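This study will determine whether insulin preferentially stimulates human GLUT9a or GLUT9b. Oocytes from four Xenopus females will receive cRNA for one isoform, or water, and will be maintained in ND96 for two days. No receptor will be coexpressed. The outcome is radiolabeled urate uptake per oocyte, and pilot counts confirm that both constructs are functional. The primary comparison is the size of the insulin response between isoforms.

The natural first choice would be to add insulin in ND96 and rank the fold changes. However, that buffer's 2 mM K⁺ can conceal a severalfold response through the endogenous receptor and invert the ranking, however many replicates are run.

We will therefore treat and assay in K⁺-free medium (98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂, 5 mM HEPES, pH 7.4), with ND96 in parallel. Oocytes will receive 50 nM to 1 μM insulin for 30 minutes before a 60-minute uptake at 25°C, subject to a linearity check. Each buffer will have untreated and water-injected controls.

From background-subtracted basal uptake B and stimulated uptake S, we will calculate S/B and S − B for each frog. Potassium removal can shift baselines unequally, so the isoform with the larger ratio may have gained no more transport. A null result will be accepted only if phospho-Akt rises.

Every ranking will name its buffer. Because K⁺-free medium is unphysiological, conclusions will concern capacity to respond and will not extend to rankings in vivo.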